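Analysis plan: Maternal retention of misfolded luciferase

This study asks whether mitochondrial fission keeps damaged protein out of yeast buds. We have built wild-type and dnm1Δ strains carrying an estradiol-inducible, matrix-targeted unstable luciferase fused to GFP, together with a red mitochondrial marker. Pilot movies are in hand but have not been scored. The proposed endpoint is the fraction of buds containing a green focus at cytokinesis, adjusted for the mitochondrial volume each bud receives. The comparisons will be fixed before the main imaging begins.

The proposed mutant still fuses its mitochondria and will therefore form nets. Because nets concentrate aggregates, dnm1Δ could retain luciferase as well as wild type, or better, even if fission normally helps. Volume adjustment cannot remove a bias caused by unevenly distributed cargo.

Our primary comparison will therefore be wild type against tubular dnm1Δ fzo1Δ. We will probe residual clustering with dnm1Δ mgm1Δ, which is thought to have a discontinuous matrix. The single deletion will serve only as a morphology control. Fusion genes will be deleted after DNM1, and imaging every ten seconds will verify shape and absent fission.

After a 90-minute induction, we will follow focus number, spread and location for at least 90 minutes. We will score inheritance in 200 divisions per strain, overall and stratified by initial focus count.

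Slower clustering together with more frequent inheritance in the double mutants will count as support for remodeling. We will not attribute it to fission alone, since fusion is also absent and Mgm1 additionally shapes cristae.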